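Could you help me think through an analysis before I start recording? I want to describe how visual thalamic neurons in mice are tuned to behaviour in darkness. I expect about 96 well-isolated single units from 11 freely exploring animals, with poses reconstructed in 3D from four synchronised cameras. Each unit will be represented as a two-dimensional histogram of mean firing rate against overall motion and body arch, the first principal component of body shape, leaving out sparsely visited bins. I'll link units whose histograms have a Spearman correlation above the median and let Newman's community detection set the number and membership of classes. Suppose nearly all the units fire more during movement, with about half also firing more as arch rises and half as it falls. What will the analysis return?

Suppose the analysis returned a misleading classification despite good isolation and pose tracking. The step those checks cannot see is the conversion of correlations into links, so that is the place to start.

One possibility is that the shared movement response makes every histogram resemble every other, merging the units into one class. However, the threshold is relative. Units with the same arch preference agree along both axes, whereas units with opposite preferences agree along only one, so same-preference pairs should rank higher even if all correlations are positive. With 48 units in each group, 2,256 of the 4,560 pairs are within groups, almost exactly half. The median therefore falls close to the natural boundary. This would fail if arch tuning were swamped by noise, or if motion and arch were so tightly coupled that the retained bins formed a narrow strip. Mice can adopt a range of postures at a given level of motion, so this is more likely to blur some assignments than to erase the split.

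The other possibility is overinterpretation. A median threshold followed by modularity maximisation can also divide a smooth continuum of arch preferences into two communities. That would leave the description of opposite tuning intact, but a claim of distinct cell types would need separate evidence, such as a bimodal distribution of arch slopes.

The analysis will most likely return two communities of roughly 48 units each, one firing more with high arch and the other with low arch, and both firing more during movement. Weakly tuned units may be assigned unreliably or left poorly connected. The shared movement response will not define a class of its own, but will be visible in the average histogram of each community. These are reasonably described as two functional groupings with opposite postural preferences.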